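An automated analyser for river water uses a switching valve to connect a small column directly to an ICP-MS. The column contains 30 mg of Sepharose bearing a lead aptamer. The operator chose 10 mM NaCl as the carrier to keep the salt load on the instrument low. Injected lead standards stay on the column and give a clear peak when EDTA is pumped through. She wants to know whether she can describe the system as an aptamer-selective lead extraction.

DNA in dilute monovalent salt tends to retain divalent metals whatever its sequence, and connecting the column to a detector does not change that.

**Question 1. What does her peak establish?**

It shows only that lead was held and released. The backbone and support could produce such a peak, and could hold cadmium and cobalt too. Even rejection of those metals would be insufficient, because potassium-containing saline can remove them while control DNA still binds lead. She must show both that competitors leave and that lead retention depends on the sequence.

**Question 2. How should she reprogram the run?**

The decisive change is to replace the carrier with 5 mM MgCl₂ alone at pH 6.0 (1.02 g/L of the hexahydrate). Magnesium suppresses the background, probably by taking up nonspecific sites.

With carrier and samples at 4 °C, she should pump 5 mL to flush out earlier EDTA. She then injects 1 mL of carrier containing 30 ng each of lead, cadmium and cobalt, having verified its pH after spiking. A 5 mL carrier wash follows, which she should not shorten to save cycle time. Finally, she delivers three 250 µL plugs of room-temperature 1 mM EDTA at pH 6.0, halting column flow for seven minutes per plug because release is slow. She repeats the program on a column bearing alternating guanine and thymine as a control.

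**Question 3. What would justify her description?**

For validation, she should collect the flow-through, wash and eluate, and calculate each metal's percentage as 100 × concentration × fraction volume / mass injected. She is looking for eluted lead near 80% with aptamer and 10% with control, and cadmium and cobalt under 15%. These are guides from ordinary cartridges, so her own fractions must confirm them for the valve system. High control retention calls for more washing or another look at the carrier. She can then increase the load to find where recovery declines, and recheck with spiked river water. Copper will still accompany lead.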